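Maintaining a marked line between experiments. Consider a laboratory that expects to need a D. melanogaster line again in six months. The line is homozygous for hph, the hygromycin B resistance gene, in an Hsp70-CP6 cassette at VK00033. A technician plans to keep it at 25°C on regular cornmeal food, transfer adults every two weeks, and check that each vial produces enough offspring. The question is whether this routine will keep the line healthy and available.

The routine is sound. Flies of this genotype require developmental heat shock when they are being selected on hygromycin B, because their uninduced resistance is inadequate. These vials contain regular food, however, so survival does not depend on resistance at all. The homozygous stock passes on the gene whether or not it is induced, and resistance matters only in the generation exposed to the drug. Heating would add work and could kill flies. The technician should keep the vials at 25°C without heat shocks and transfer them on the planned schedule.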